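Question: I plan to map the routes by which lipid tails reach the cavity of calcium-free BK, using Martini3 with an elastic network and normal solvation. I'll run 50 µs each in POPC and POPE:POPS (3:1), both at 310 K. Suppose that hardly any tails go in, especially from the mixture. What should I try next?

Best answer: People will suggest that your lipids are too sluggish, but both bilayers are fluid at that temperature. Consider instead that you're waiting for traffic into a site whose shape you've largely fixed. If a destination becomes favourable only after it rearranges, even an accessible route will go unused.

In atomistic BK, tail entry usually goes together with the cavity tightening and losing its water. The Martini3 cavity can stay wet, perhaps because the network resists tightening, and then mostly receives a few headgroups. You could wrongly decide that the routes are shut, or that the mixture shuts them.

Count the cavity water, then repeat both membranes with it excluded. Hydration can dictate how much lipid enters, and the contrast between membranes may go when the water does. Delete those beads and apply a spherical repulsion to water only, adjusting from a 1.1 nm radius until nothing but the cavity dries. Run wet counterparts with the same backbone restraints, around 1 kJ/mol/nm², and map the routes separately for each, stating that the dry ones describe entry after imposed drying.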